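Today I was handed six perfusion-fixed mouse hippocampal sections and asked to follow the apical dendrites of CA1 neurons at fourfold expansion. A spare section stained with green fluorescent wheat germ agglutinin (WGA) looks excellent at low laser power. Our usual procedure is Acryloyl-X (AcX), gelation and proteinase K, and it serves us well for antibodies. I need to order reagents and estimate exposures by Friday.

Most people would keep that stain, divide its brightness by 64, and halve it again as for antibodies. But intensity scales as R/E³, where E is linear expansion and R is the retained fraction, and I cannot borrow R. AcX needs amines. WGA has few lysines, so much of my lovely stain would probably wash away.

I will order biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye now. My trial conditions are mild permeabilization, the lectin at 10 µg/mL overnight, a thorough wash, and the streptavidin at 15 µg/mL overnight, with no free biotin. That must precede gelation, because the streptavidin polymerizes into the gel and holds the pattern even if the lectin leaves. Then I will wash, apply AcX, gel, digest, rinse out the protease, add 1 µM dye overnight, wash and expand.

Labs report mixed outcomes, so I will check against a directly labeled section and one without WGA. Exposures will come from those expanded gels. I can aim for major dendrites, but not the finest axons.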